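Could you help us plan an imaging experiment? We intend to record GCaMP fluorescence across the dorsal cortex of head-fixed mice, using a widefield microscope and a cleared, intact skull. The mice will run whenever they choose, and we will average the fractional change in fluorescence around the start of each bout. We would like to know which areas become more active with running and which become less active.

A quick reading of those averages could exaggerate early activation and report later suppression that does not exist. Through cleared skull, even calcium-insensitive GFP brightens rapidly as running starts and then slowly dims, probably because light absorption by blood changes.

Add two or three GFP-only mice now, matching your GCaMP mice in preparation, expression pattern, optics and running behavior. They will show how large the artifact is on your setup. If you can, give both groups glass windows in place of the dorsal skull. Glass removes most of the fast rise, but the slow decline remains, so you still need the controls.

Process both groups identically. For each region, plot their running-onset averages before and after your usual correction, and compare the early and late periods separately.

Where the two groups give comparable signals, make no claim about that period from fluorescence alone. If corrected GFP is flat or much smaller in both periods, keep your processing, and report calcium responses wherever GCaMP clearly exceeds it.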